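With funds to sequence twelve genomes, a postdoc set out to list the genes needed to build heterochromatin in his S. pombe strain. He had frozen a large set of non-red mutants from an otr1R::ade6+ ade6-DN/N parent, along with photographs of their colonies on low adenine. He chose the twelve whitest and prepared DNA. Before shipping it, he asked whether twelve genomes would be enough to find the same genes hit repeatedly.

Most people would begin by estimating how many isolates are needed for repeat hits, but which isolates he sends matters more. In an ade6-DN/N strain, even clr4∆ is distinctly pink. The familiar near-white appearance belongs to ade6-m210 strains. His twelve could repeatedly identify chaperone, transcription or pigment genes while missing the core machinery, and sequencing more whites would not fix that.

He should hold the shipment and streak the collection beside the parent and a clr4∆ derivative of it, on low adenine for four days at 30 °C. Experience with these shades is inconsistent between labs, so he needs to see the control for himself. He should then choose independent isolates with the same pink as clr4∆, giving lower priority to any that are very slow or temperature-sensitive on rich medium.

RT-qPCR for tlh will help divide the slots between general heterochromatin mutants, where it rises strongly, and RNAi candidates, where it stays largely silent. A white isolate merits a slot only if he also wants noncanonical regulators and its reporter transcript is elevated.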